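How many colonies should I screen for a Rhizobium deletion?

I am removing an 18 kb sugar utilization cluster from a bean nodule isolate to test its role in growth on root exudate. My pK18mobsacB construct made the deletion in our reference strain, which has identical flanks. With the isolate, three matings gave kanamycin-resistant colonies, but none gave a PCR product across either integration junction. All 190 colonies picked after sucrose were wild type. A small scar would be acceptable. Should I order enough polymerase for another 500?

Best answer: Change the donor first. Your plasmid cannot replicate in Rhizobium, so it must integrate before it disappears, and your PCRs suggest it never does. A construct can recombine in one strain and fail in its relative. More picks or harsher sucrose selection cannot supply that first crossover. Your colonies may just be naturally kanamycin resistant.

A replicating donor should give recombination many more cells and generations. Resistance will then no longer prove integration, so you need separate labels for the replacement and the backbone.

1. Plate untransformed cells on candidate antibiotics, and confirm that a pVS1 plasmid replicates in your isolate.
2. On a pVS1 backbone without T-DNA borders, place sacB, a usable resistance gene and the red chromoprotein eforRed outside the homology arms.
3. Use arms of about 1 kb flanking the cluster. Between them, put spectinomycin resistance and sfGFP, together enclosed by directly repeated FRT sites.
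4. Electroporate and select, starting with 100 µg/mL spectinomycin for three days at 28°C.
5. Grow about eight colonies separately overnight in antibiotic-free broth. Going straight to sucrose can give poor plasmid loss.
6. Plate on M9 with spectinomycin and 10% sucrose, having checked that your isolate grows on that base medium. This demands retention of the cassette and loss of the backbone.
7. Restreak green colonies lacking red on the same medium, and let color develop. Red survivors still carry the backbone and may be common.
8. Confirm replacement with primers outside both arms.
9. Introduce an unstable Flp plasmid. Look for loss of green and a shorter amplicon, then grow without antibiotics and replica-plate to verify that this plasmid is gone.
10. Sequence the genome, expecting one FRT scar at the deletion.

Experience with this design is limited and comes from Agrobacterium, so run a pilot to learn how much screening your isolate needs.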